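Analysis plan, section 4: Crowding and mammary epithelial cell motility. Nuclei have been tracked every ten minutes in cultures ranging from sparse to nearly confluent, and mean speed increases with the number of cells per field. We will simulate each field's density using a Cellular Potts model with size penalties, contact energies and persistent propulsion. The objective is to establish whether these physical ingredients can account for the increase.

Propelled Potts cells can fragment and cross their neighbours, inflating speed in crowds, so matching curves will not suffice. We will first count each cell's connected components at every density, respecting periodic boundaries. We will then repeat the entire series with enforced connectivity as the sole change, and verify that isolated cells remain realistically motile. Any speed-up that disappears together with fragmentation will be classed as artefactual. Rising speed without rising persistence time will be flagged as suspicious. Only an increase that survives in intact cells will receive a mechanistic interpretation.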